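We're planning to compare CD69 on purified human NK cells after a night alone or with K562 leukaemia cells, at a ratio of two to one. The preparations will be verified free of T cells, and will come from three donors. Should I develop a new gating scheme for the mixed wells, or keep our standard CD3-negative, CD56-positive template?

Moving an identity rule into a mixed culture is a fair reason to pause, since a marker can appear on unexpected cells and get them misclassified. NK cells cultured with activated T cells, for instance, can collect CD3 from their neighbours and drop out of a CD3-negative gate.

That requires a neighbour with CD3 to give. K562 is a myeloid line that lacks it, and your preparations bring in no T cells, so these wells contain no source. Keep the standard template. Gate live singlets, select CD3-negative, CD56-positive lymphocytes, and compare CD69 between the two conditions.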